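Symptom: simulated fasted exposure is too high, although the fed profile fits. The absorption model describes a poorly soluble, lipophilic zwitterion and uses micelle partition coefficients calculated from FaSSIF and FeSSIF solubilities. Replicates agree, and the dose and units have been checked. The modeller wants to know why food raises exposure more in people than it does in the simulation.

Suspect the media, which lack fatty acids. Oleic acid can cut fasted solubility by about half, while permeability-limited fed absorption conceals wrong coefficients. Remeasure with and without oleic acid plus cholesterol, adding 0.53 plus 0.027 mg/mL to FaSSIF and 6.5 plus 0.72 mg/mL to FeSSIF. Test FaSSIF at pH 6.5 and FeSSIF at 5, 6.5 and 7, since fed solubility can rise or fall. Fit one coefficient set to the standard pair and another to the supplemented pair. This explanation has limited support, so test both sets against observed fasted exposure.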